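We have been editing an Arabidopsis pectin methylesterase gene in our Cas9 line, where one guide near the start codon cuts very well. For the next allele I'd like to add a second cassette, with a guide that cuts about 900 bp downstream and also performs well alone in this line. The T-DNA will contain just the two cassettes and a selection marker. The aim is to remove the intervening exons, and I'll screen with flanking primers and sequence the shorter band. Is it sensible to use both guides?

Use both guides and screen as you propose. The reason to hesitate over a second cassette comes from homology-directed knock-ins, where supplementing an already efficient guide can reduce precise donor insertion while junction PCR continues to look good. Your T-DNA has no donor. The allele you want forms by end joining between two separate breaks, so each guide has a necessary job, and your PCR already reads across the whole edit.

Place the primers a couple of hundred bases outside the cuts so that modest trimming does not remove their binding sites. Include the untransformed Cas9 line as a control, and look for a product about 900 bp shorter than its band. Sequence that product to define the breakpoints.

Keep several independent positive T1 plants, because a deletion found in a leaf may not reach the seed. Confirm inheritance in progeny that have lost the guide T-DNA, then identify homozygotes with an additional primer inside the deleted region.

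Results with multiple guides differ from lab to lab, so check the deletion frequency in your first tray before sowing the rest.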